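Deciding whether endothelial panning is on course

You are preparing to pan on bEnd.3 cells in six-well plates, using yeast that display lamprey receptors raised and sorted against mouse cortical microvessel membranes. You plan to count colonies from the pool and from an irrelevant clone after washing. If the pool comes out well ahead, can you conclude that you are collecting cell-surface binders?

Problem: That comparison cannot distinguish cells from matrix. Starting recovery for these pools can be about three times higher on decellularized matrix.

Cause: Matrix in the membrane preparation and sticky residues on the prepared plate are both candidates, and neither is confirmed.

Check: Grow cells to about 90% confluence, add 5% dextran sulfate (about 500 kDa) for 4–6 days, and decellularize without enzymes. Apply equal samples in parallel to this matrix, live cells and blocked empty wells, in triplicate, with the irrelevant clone alongside. Matrix recovery clearly above both controls shows binding to the plate without explaining it. Pan directly only when cells alone exceed both controls and staining shows that matrix withstood washing.

Action: For any other outcome, subtract. Pools handled this way can come to favor cells strongly, though possibly largely through cell selection itself. At 4°C, block both plates for 30 minutes with 1% BSA in PBS. Rock 0.85 × 10⁶ induced yeast per cm² on matrix for two hours. Collect unbound yeast in two washes, immediately rock them on cells for two hours, wash three times and recover. Do this every round from the first, tracking fractional recovery on each substrate.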